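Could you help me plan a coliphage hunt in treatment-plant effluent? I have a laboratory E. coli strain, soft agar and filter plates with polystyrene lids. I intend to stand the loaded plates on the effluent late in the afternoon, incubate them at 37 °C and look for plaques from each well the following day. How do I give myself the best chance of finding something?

Buy adhesive PCR film and seal the wells before incubating. Under those conditions, lambda yields phage from soft agar under film and none under a loose lid, so your lids could make good effluent look negative. In broth, a lid allows recovery but lowers the titre.

Confirm the benefit for your strain by sealing half a plate over a known phage. Put host-free wells on both sides, since only titres above theirs show enrichment beyond diffusion. Use film unless that check supports lids, and retest any lidded negative sealed before discarding the effluent.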